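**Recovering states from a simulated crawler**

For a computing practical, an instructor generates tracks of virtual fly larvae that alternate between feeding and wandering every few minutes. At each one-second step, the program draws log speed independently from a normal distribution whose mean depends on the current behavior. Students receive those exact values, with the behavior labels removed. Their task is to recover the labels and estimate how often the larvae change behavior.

A standard Gaussian hidden Markov model is appropriate. With camera tracks, outliers can force false switches under Gaussian emissions, which is the reason for adopting Student's t emissions, a shared covariance and a fixed switching penalty. These values, however, come directly from normal distributions, so the Gaussian likelihood weighs every observation correctly. Initialize a slow and a fast state, then estimate means, variances and transition probabilities by Baum-Welch iteration. Decode the labels with the Viterbi algorithm, and divide each fitted switching probability by the one-second interval to approximate its rate.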